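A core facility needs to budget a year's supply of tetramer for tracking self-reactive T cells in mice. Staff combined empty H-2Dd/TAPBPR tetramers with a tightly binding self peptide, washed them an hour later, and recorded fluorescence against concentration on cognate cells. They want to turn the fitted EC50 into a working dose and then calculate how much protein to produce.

Let f be the preparation's staining potency relative to fully loaded material. Concentration C then acts like fC, so observed EC50 = fully loaded EC50 / f.

Peptide replaces TAPBPR on H-2Dd slowly, and filters remove only liberated chaperone. After an hour, f may therefore be about 0.4, inflating the budget about 2.5-fold. This value is uncertain for other peptides.

Raising f requires time. Incubate overnight at 4 °C with tenfold molar peptide over monomer, block with biotin, and wash. Verify that TAPBPR's 45–50 kDa gel band has gone, then budget from a fresh titration.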